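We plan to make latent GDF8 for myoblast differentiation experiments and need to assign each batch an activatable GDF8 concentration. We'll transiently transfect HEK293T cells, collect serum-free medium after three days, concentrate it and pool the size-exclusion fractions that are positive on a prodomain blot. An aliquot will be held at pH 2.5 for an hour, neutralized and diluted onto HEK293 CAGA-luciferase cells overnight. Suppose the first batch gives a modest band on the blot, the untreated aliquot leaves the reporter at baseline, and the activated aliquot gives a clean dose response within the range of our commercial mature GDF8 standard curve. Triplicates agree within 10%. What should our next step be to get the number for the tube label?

A silent untreated aliquot, a clean response after acid and tight triplicates all point toward reading the concentration off the mature GDF8 curve and correcting for dilution. If that number later proved badly wrong, though, what would have caused it?

Incomplete furin cleavage or some reassociation with the prodomain would lower the signal, but you want activatable material, so those losses largely belong in the number. Leftover acid or salt is unlikely to produce a clean induction after neutralization and dilution. Already active ligands, such as activin, should have shown up in the untreated aliquot.

The harder problem is something else that stays silent until acidified. HEK293T cells can secrete their own latent TGF-β, acid releases it, and the CAGA reporter responds to it through the same Smads. Serum-free medium removes the bovine source but leaves the cellular one. Concentration retains it, and its latent complexes could overlap your size-exclusion pool without appearing on a prodomain blot.

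Would there be enough to matter? With abundant GDF8, I would expect little interference. But your band is modest, and this reporter is considerably more sensitive to TGF-β, so a trace by mass could supply much of the signal. It would also give the baseline, dose response and reproducibility you describe.

I would therefore hold off on labelling and repeat the activated dilution series with and without a saturating pan-TGF-β neutralizing antibody, treating the GDF8 standards identically. Assign the concentration from the activity that survives, read against the standard curve containing antibody. As checks, confirm that the antibody silences a TGF-β spike of comparable activity, and that follistatin, which blocks GDF8 but spares TGF-β, removes your remaining signal. I can't tell yet whether the contamination is substantial, but I am confident that the present result cannot exclude it, and it is plausible enough to justify one more overnight assay.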